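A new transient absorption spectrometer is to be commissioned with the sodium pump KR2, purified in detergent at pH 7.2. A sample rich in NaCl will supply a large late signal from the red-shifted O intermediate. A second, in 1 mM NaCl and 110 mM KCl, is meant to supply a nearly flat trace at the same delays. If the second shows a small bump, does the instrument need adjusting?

Start from what the detector records. At a given wavelength and delay, the absorbance change is the sample's response plus any instrumental error, E.

In 1 mM NaCl and 50 mM Tris-HCl at pH 7.2, call the response S:

ΔA(without KCl) = S + E.

Adding 110 mM KCl changes the response by an amount D:

ΔA(with KCl) = S + D + E.

Blaming the bump on the instrument assumes that both S and D are negligible. For KR2 in detergent, O is indeed barely detectable in the first buffer, but it gives a small real signal in the second. Because laboratories do not all get the same result, measure D on your own material.

Record both samples with equal sodium, pH, protein concentration, flash energy and instrument settings. Error common to both cancels:

D = ΔA(with KCl) − ΔA(without KCl).

A reproducible D is the part that depends on adding KCl, although the subtraction does not say why. Tuning it away would distort real signals. Use the potassium-free sample as the low-O reference, and run this pair before adjusting anything.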